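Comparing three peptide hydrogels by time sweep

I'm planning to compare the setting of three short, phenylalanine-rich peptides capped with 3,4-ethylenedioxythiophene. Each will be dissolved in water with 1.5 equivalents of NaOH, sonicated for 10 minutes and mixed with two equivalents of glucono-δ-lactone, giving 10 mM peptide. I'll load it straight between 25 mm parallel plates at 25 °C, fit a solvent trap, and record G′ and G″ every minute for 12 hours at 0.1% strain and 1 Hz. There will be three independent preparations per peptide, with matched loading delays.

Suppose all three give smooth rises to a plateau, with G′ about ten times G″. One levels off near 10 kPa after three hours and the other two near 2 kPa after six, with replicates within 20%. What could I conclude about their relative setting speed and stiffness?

Glucono-δ-lactone hydrolyses slowly to gluconic acid, lowering the pH evenly throughout the sample. As the peptides' carboxylates become protonated, they repel one another less and assemble into a fibre network, whose growing elastic stiffness is tracked by G′. A strain of 0.1% is normally gentle enough to leave that network undisturbed, and the solvent trap limits drying. Smooth plateaus with G′ about ten times G″ indicate that all three have set into predominantly elastic gels.

Because concentration, base, lactone, temperature and loading delay are matched, you can compare the curves directly. The first peptide reaches its plateau in about half the time, three hours against six, and forms a gel about five times stiffer at 1 Hz, 10 kPa against 2 kPa. Both differences are well beyond the 20% variation between preparations. The other two are indistinguishable on these measures.

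Report the mean and spread of plateau G′ and time to plateau for each, with the first peptide ranked as the fastest-setting and stiffest under these gelation conditions.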